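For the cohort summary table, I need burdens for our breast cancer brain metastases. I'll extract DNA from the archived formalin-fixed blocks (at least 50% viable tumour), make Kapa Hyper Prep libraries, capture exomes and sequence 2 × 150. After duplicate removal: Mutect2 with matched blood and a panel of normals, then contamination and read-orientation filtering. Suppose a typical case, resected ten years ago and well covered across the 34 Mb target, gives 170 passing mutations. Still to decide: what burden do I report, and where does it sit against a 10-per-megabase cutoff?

The detail that stands out is the ten-year-old formalin-fixed block. Fixation and storage promote cytosine deamination, which produces false C>T and G>A calls, mostly at low allele fractions. Matched blood cannot remove these because it does not share the damage.

The pipeline does address them, however. Deamination affects one strand of a DNA molecule, so the supporting reads show an orientation bias, which is what the read-orientation filter detects. Duplicate removal also prevents one damaged molecule from being counted repeatedly. Any artefacts that survive would raise the count. Since 170 mutations over 34 Mb is 5.0 per megabase, removing them would only move this case further below the cutoff.

To reach 10 per megabase, the case would need 340 mutations, meaning that at least half of the real ones had been missed. At 50% tumour content, a clonal heterozygous mutation in a diploid region should appear in roughly 25% of reads, which is readily detected with good coverage. Some minor subclonal variants will be lost, but burden estimates conventionally exclude very low allele fractions anyway. Good coverage across the target also makes 34 Mb a reasonable denominator.

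The table footnote should give the denominator, the filters and the variant classes counted. If the 170 includes synonymous calls, a nonsynonymous-only figure will be somewhat lower, with the same classification. The same counting rule will apply to every case.

For this case, I will report 5.0 mutations per megabase, which is half the 10-per-megabase cutoff and is not a high burden by that criterion.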